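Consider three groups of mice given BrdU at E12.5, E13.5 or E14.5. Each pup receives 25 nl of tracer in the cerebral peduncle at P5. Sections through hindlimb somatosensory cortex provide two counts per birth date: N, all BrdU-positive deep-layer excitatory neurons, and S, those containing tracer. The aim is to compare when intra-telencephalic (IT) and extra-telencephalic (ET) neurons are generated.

The usual estimate, IT fraction = (N − S)/N, counts every missed neuron as IT. Write N = I + S + U, where I counts IT neurons and U counts other untraced neurons. The estimate then exceeds I/N by U/N. Small peduncle injections mainly capture E13.5 births and miss the non-callosal E12.5 cohort, so this error approaches one at E12.5 and can invert the order.

Therefore, measure I directly. Saturate the corpus callosum with tracer at P5, before pruning, and count labeled birth-dated neurons, C, contralaterally at P10. Use C/N, which excludes U but underestimates IT if filling is incomplete.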